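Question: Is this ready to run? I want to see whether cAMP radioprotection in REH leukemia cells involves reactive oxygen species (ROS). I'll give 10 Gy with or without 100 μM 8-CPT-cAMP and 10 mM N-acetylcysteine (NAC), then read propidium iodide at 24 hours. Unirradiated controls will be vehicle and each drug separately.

Best answer: You're treating one reagent's effect as one pathway's contribution, so anything else it does will be misattributed. Bacteriologists see this when a blocker of sulfide production increases the gas, probably by blocking its consumption as well.

Your hidden contribution is apoptosis. NAC plus 8-CPT-cAMP kills these cells heavily without radiation, seemingly for reasons other than scavenging. Both single-drug controls would look fine, and you'd mistake the deaths for loss of ROS-dependent protection.

Make two changes first. Replace NAC with 100 μM ascorbate, added an hour before the agonist, and verify that it lowers your induced ROS. Then add an unirradiated scavenger-plus-agonist tube. If that shows clearly more death than either drug alone, change scavenger rather than subtracting the background.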